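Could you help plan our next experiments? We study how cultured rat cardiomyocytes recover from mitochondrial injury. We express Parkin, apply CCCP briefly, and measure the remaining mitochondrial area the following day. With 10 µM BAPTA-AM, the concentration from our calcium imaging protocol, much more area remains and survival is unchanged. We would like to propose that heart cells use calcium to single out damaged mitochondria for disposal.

Your chelator concentration was borrowed from an imaging protocol, but your endpoint requires a working degradation pathway. BAPTA-AM at 10 µM can suppress autophagy in general. Mitochondria could therefore be singled out normally and still be there the next morning. Put most of your effort into the first three steps below.

1. Set up a dose series of vehicle, 2.5, 5 and 10 µM. Include the chelator during a short CCCP pulse, and load it the same way in every assay. A 3 h pulse with 21 h of recovery is a reasonable template if your myocytes tolerate it.

2. Measure autophagic turnover at each dose, both with and without CCCP. Give sister wells either solvent or 200 nM bafilomycin A1 for roughly 2 h, blot for LC3 and normalize for loading. Flux equals LC3-II in the bafilomycin well minus LC3-II in its sister. Abundant LC3-II that rises no further with bafilomycin points to stalled turnover.

3. Keep only doses with flux close to vehicle, and repeat your area measurement there. Accept a smaller effect. If retention always comes with reduced flux, this reagent cannot support your proposal.

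4. Film cells at the accepted dose to see whether fragmentation, Parkin arrival or subsequent clustering changes.

5. Substitute the same concentration of EGTA-AM. It has comparable affinity but captures calcium far more slowly, so an effect unique to BAPTA hints at a brief, local signal without ruling out off-target effects.

6. Corroborate the result by knocking down the mitochondrial calcium uniporter, or the three IP3 receptors simultaneously. Removing just one receptor isoform can miss a contribution.

I centered the series on 5 µM because it can spare flux while restraining mitophagy in Parkin-expressing RPE1 cells. That guidance comes from one cell line, so establish your own window with enough replication to notice a meaningful drop in flux.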